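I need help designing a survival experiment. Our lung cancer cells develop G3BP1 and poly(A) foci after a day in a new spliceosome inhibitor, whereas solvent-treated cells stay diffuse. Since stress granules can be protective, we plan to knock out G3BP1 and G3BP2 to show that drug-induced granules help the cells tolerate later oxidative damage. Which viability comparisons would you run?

Your inhibitor may already be preventing the granules you plan to remove. Sustained splicing inhibition suppresses their assembly, and foci in otherwise unstressed cells cannot tell you whether that is happening.

Before making knockouts, cross solvent or inhibitor with the presence or absence of arsenite (0.25 mM, final 30 min). Record positive cells and granule area after 6 and 24 h of pretreatment. Try several doses, since the evidence covers few cell lines. Confirm any loss with SF3B1 knockdown and with thapsigargin.

Characterize the foci in parallel, because madrasin produces similar ones that are not canonical granules. Alongside arsenite controls, look for eIF3b, eIF4B and RPS6 enrichment, dissolution by cycloheximide (100 μg/ml, 30 min), prevention by ISRIB (5 μM, 3 h beforehand) and raised eIF2α phosphorylation. Read these as a set.

If the foci qualify and assembly is intact, compare parental and knockout viability across all four treatments. If assembly is suppressed, ask instead whether pretreatment sensitizes cells to oxidative damage, and whether washout restores both granules and tolerance.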